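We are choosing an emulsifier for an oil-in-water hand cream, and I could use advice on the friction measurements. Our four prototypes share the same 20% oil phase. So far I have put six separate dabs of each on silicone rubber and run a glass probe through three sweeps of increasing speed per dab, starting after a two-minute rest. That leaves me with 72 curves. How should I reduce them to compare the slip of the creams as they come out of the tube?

An emulsion can be changed by the very sliding that measures it. Its droplets may join into a lingering oil film, and each emulsifier may allow a different drop in friction. Combining all your curves would mix initial slip with breakdown.

Make each cream's representative curve by averaging just its six first sweeps at every speed, with a standard deviation across dabs. Compare creams at the low-speed peak and at speeds you select beforehand. Look over the unsmoothed traces too, because a local dip may signal that breakdown has already begun. Any repeats need a new dab and no preliminary rubbing.

Then make separate means for the second and third sweeps, which describe the worked cream. Express each dab's sensitivity to shear as (first peak − third peak)/first peak.

Support for this comes largely from model cheese spreads and is indirect. Check your creams under a microscope before and after rubbing, and sweep a stable Newtonian oil on new rubber. If it shows comparable drift, condition and clean the rubber before retesting.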